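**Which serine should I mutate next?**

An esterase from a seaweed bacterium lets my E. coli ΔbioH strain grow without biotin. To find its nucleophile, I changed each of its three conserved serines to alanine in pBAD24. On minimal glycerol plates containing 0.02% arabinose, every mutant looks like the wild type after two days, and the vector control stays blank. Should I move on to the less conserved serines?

**Best answer:** First retest those three with the arabinose left out. Induction raises expression roughly fiftyfold, and the biotin requirement is so tiny that even an enzyme missing its catalytic serine can sometimes meet it.

Use biotin-free glycerol agar with 0.1 U/mL avidin, and check that the wild type still grows while the vector stays blank. If so, judge your mutants there. One that now fails, despite growing with arabinose, is your leading nucleophile candidate. Confirm it with dilutions of purified protein, because poor stability can look the same.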